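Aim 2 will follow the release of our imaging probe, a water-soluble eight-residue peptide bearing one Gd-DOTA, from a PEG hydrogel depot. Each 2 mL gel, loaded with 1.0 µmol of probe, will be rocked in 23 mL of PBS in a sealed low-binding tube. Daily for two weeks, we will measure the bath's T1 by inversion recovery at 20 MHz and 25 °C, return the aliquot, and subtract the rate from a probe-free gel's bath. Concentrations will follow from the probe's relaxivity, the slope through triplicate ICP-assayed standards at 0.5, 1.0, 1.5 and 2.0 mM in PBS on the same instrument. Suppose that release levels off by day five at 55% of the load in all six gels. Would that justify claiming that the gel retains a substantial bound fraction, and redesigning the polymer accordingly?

Start with where the probe can go. At equilibrium without binding, the gel keeps about 2 mL out of 25, so you would expect 92% release. That explains only a little of your shortfall. Sealed low-binding tubes and returned aliquots leave little room for losses, and Gd-DOTA should stay intact in PBS for two weeks. A plateau lasting nine days argues against simple slow diffusion, while the blank handles anything the polymer sheds.

But the 45% is never measured in the gel. It is inferred by converting a relaxation rate into a concentration. Your bath can reach only about 40 µM, whereas the standards run from 500 to 2,000 µM. Is the probe in the same state in both? Even a water-soluble peptide can associate at millimolar concentrations, and the resulting slower tumbling can raise gadolinium relaxivity substantially at 20 MHz. If association is established below 0.5 mM, the standards could give an excellent straight line whose slope does not apply to the dilute bath. ICP confirms how much gadolinium they contain, but not its relaxivity after dilution.

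A bath relaxivity of 60% of that slope would make unhindered release read as 55%. All six gels would agree, because they share the calibration. I have no evidence that your peptide aggregates, and real retention is quite possible, but this experiment cannot tell the two apart. Sensitivity is less worrying, since a typical relaxivity of 7 per mM per second would give about 0.15 per second above background, which is readily measured.

So no, I am confident that this result alone would not justify the claim or a redesign. Run ICP on the final baths and the digested gels first. Redesign only if the gels really contain something near 45% of the gadolinium, rather than the roughly 8% expected without binding.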